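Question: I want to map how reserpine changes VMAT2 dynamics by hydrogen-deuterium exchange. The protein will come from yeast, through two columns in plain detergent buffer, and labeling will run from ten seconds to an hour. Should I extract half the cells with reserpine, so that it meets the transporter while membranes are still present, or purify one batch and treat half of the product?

Best answer: A difference experiment needs its two samples to differ in the intended way at the moment of measurement. When treatment comes several steps earlier, you depend on binding in lysate and retention in detergent, and kinetics from energized membranes guarantee neither.

Despite its near-irreversible reputation, reserpine added at extraction can be missing from purified VMAT2, for reasons that remain unknown. You might compare empty with empty and report no effect. Early drug can also promote association with yeast cytochrome c oxidase, whose contact surface you could mistake for drug protection. A shifted peak would therefore establish neither a bound state nor an oligomer.

Take your second route. Reserpine can bind after purification with no proton gradient. Start with 100 µM, in molar excess, for two hours on ice, and give the control matching solvent. Check by gel and a yeast proteome search what your fraction contains. Reports from different labs are mixed, and this recipe rests on the oxidase-associated form, so confirm binding in your own sample, for example by separating off free drug and measuring protein-associated reserpine by LC-MS against a detergent-only blank.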